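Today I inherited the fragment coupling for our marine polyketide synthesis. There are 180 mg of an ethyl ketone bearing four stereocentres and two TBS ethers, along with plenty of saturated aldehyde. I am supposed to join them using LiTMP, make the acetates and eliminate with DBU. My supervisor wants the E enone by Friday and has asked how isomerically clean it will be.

My instinct is that an E1cB reaction should deliver the stable alkene whatever adducts I feed it. I cannot rely on that here. With ketones this elaborate, enolization above −30 °C can mean roughly 3:1 E/Z two steps later. Perhaps warming changes the diastereomer mixture and each adduct eliminates differently, though that is unproven.

So the thermocouple goes inside the flask. I will add 2 equivalents of LiTMP to the ketone, 0.05 M in THF, at −78 °C. After half an hour, I will let it reach just −50 °C for 20 minutes. Then it goes back to −78 °C for 2 hours with 1.5 equivalents of aldehyde.

After workup, I can pool the adducts, acetylate with acetic anhydride and DMAP at 0 °C, and give the purified acetates 35 equivalents of DBU overnight at room temperature.

I expect high E selectivity, but the known scope is small, so 10 mg goes through first. I will quote a ratio once I have crude β-vinyl integrals and an α-methyl to γ-proton NOE confirming E.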